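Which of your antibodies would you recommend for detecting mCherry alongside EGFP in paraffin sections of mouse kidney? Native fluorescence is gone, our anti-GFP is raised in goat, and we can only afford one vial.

I don't sell antibodies, but I'd choose a rabbit polyclonal anti-RFP, and my pick would be Rockland's pre-adsorbed version. It's widely used for mCherry, including in paraffin sections, and rabbit pairs well with your goat anti-GFP while avoiding the background that mouse primaries give in mouse kidney. Takara's rabbit Living Colors DsRed polyclonal is a good alternative if it's cheaper for you. Check the current datasheet for paraffin use and GFP cross-reactivity, and ask about a trial size.

After dewaxing, retrieve in citrate at pH 6 for 20 minutes at about 95°C, block with 5% donkey serum, and incubate with both primaries overnight at 4°C. Try the anti-RFP at 1:100, 1:250 and 1:500. If it's weak, switch to Tris-EDTA at pH 9, then try tyramide amplification before buying another antibody.

Use cross-adsorbed donkey anti-rabbit and donkey anti-goat secondaries at about 1:500. Avoid goat serum and goat-raised secondaries, because the anti-goat will bind them.

Kidney tubules autofluoresce strongly, especially in green, so put the weaker target in Alexa 647 and the other in 555 or 568. Run a reporter-negative kidney alongside, plus a known positive if you have one. If you'll score co-expression, also stain an EGFP-only sample with all the antibodies and confirm it's negative in the mCherry channel. Many anti-RFPs are specific, but one that also binds EGFP creates false double-positives. Aliquot the vial on arrival as the datasheet directs, and circle sections with a hydrophobic pen so each needs only 50 to 100 µl.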